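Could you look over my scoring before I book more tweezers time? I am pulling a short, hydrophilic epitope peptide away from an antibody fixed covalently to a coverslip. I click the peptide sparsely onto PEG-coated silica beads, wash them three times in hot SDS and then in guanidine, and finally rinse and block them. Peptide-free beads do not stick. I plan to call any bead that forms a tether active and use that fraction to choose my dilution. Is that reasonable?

Yes, go ahead. That scoring causes trouble when adsorbed protein survives gentle washing and gives a lone event, probably as load pulls it off the blocking layer. Your hot SDS and guanidine washes strip noncovalently held peptide, and the blocker goes on afterward, so you have no reason to demand repeated binding.

Give each bead ample contact time, count those that tether, and dilute until about one in ten does. Poisson statistics then predict one peptide on roughly 95% of active beads. Take lifetimes from beads whose tethers always break in one step.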